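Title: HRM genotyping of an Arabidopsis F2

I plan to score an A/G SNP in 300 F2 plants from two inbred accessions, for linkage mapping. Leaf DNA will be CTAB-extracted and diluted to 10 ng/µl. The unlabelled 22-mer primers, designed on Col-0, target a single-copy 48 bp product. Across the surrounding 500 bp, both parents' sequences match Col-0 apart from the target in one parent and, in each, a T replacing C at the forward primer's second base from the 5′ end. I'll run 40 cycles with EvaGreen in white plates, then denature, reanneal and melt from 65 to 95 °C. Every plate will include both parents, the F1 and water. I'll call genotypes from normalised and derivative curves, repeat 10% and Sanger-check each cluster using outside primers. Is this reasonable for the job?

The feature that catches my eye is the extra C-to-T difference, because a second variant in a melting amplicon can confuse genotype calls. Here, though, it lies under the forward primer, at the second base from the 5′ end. Could it make one allele amplify later than the other? Even near the 5′ end, a mismatch can weaken annealing to genomic DNA. If only one chromosome carries it, that allele can fall behind early and stay behind after the primer has overwritten the site, pulling a heterozygote's curve toward the other homozygote. Here both inbred parents have the same T, so every F2 chromosome presents the same primer site. Any delay applies equally to A and G, and heterozygotes stay balanced.

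The parents differ at nothing else in this single-copy product, so I expect two homozygote curves roughly a degree apart and one heterozygote shape with an early shoulder. The parents and F1 show those shapes on every plate, and sequencing with outside primers checks them independently.

The calls should therefore support linkage mapping and segregation ratios at this marker in this cross. They will not validate the assay for other material. In a cross between one of these parents and Col-0, for example, only one chromosome would match the primer perfectly, and allele balance would need checking afresh. That does not arise in these 300 plants, so I would go ahead as planned.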